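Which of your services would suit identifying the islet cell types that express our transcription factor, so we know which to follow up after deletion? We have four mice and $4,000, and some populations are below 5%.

I'd choose multiplex immunofluorescence on pancreas sections, or RNAscope with hormone staining if your factor lacks a validated antibody. I don't provide laboratory services myself, but a histology core can usually do either for four mice within $4,000, subject to a quote. Imaging suits rare populations because you can score thousands of cells without dissociation losses.

1. Check public mouse islet single-cell data first, since that narrows the candidates for free.
2. Fix each pancreas promptly in neutral buffered formalin for about 24 hours, then request 5 micron paraffin sections at several levels. Include both head and tail, because PP cells concentrate in the head.
3. Order two panels with DAPI, combining your factor with insulin and glucagon in one, and somatostatin and pancreatic polypeptide in the other.
4. Pilot on a few slides with a known positive tissue and, ideally, knockout tissue. For RNAscope, include control probes, as pancreatic RNA degrades quickly.
5. Score about 50 islets per mouse per panel, aiming for at least 100 cells of each rare type. Record each cell's signal above background, because a positive or negative call can hide weak expression.

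Single-cell RNA sequencing is better for finding unexpected populations, but it could consume your budget and often misses scarce transcription factor messages. Keep weakly stained cell types on your follow-up list, since even the lowest expresser may depend on the factor and change after deletion.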